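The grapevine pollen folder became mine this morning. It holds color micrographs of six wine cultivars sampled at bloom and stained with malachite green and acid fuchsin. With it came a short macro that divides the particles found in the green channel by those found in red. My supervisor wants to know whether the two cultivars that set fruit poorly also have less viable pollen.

First I must give green its own minimum area, just under the smallest viable grain I can measure across the six cultivars. Red's minimum stays low enough to retain aborted grains. Some cultivars' viable pollen carries small fuchsin-positive blebs, likely leaked cytoplasm, that only green detects. If the macro uses one low cutoff, those become extra viable grains in every replicate and could mask the very deficit we are looking for. I can't assume how large that effect is, so I'll rerun with both cutoffs, see what vanishes, and hand-check each cultivar.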